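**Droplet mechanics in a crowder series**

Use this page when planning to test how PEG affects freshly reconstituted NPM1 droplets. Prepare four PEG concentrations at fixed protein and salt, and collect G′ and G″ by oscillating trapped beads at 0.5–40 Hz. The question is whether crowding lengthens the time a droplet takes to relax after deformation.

1. Fit the whole sweep to the Burgers model, because the crossover alone can understate the relaxation time. In some reconstituted droplets, its inverse falls closer to the faster of two times that differ at least fivefold. The tipping point is a fast-to-slow viscosity ratio, η₀/η₁, near one quarter.
2. Share parameters between G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σηᵢω/(1 + ω²τᵢ²), so that both constrain the fast time τ₀ and slow time τ₁. Use ω = 2πf. If τ₀ is effectively zero, keep only η₀ω for that component.
3. Do this at every PEG level, since the shift occurs at very different overall viscosities and a runny sample is not exempt.
4. Try a single mode too. If it is sufficient, the crossover is acceptable.
5. Confirm that 1/τ₁ is within your ω range and that τ₁ holds steady without the lowest point or two. Otherwise, sweep lower, because the window may be setting the answer.
6. Where two modes are plainly better and τ₁ greatly exceeds the inverse crossover, plot τ₁ with its uncertainty against PEG concentration.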